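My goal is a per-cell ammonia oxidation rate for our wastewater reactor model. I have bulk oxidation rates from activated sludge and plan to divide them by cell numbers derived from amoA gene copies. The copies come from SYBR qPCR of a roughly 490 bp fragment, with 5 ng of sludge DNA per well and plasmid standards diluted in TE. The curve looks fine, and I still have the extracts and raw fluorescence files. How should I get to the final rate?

Secure the denominator first. DNA-poor standards can amplify long fragments less efficiently than sludge DNA does, even with a good curve. Overcounting cells fourfold would quarter your rate.

From the raw files, estimate each well's baseline and regress log10 fluorescence on cycle through four to six exponential cycles. Efficiency is 100 × (10^slope − 1) percent. If standards fall below samples, rerun with 0.05 ng/µL non-target DNA throughout the master mix. Verify that efficiencies now match, since some mixes do not respond. Only then convert copies to cells and divide.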